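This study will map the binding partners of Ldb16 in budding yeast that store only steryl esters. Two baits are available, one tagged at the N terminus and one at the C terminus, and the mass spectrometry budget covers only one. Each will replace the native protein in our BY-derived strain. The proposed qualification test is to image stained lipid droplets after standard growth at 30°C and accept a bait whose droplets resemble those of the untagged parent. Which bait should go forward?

Choose the bait that preserves normal droplets under conditions where a seipin deletion is clearly abnormal, and plan on needing 37°C. At 30°C these cells can have few, small droplets and only a mild defect without seipin. A disabled bait could therefore pass, and the partner list would describe a nonfunctional protein.

Both tagged strains, the parent, ldb16Δ and sei1Δ will be inoculated at OD 0.1 into inositol-free synthetic medium with 20 g/L glucose and shaken for 24 hours at each temperature. Growth at 37°C gives more droplets and pronounced defects in the deletions. It also alters membrane lipids, and viability will be checked. Droplets will be stained with BODIPY 493/503, imaged by super-resolution confocal microscopy, and compared as whole distributions in 0.05 µm bins, because tiny and supersized droplets can cancel in a mean.

Scoring will stay at 30°C if the deletions are clearly abnormal there, and otherwise will use 37°C, provided they are clear at that temperature. A bait that resembles the deletions will be rejected. If both match the parent, subtle impairment remains possible, but the better-expressed bait will go forward.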